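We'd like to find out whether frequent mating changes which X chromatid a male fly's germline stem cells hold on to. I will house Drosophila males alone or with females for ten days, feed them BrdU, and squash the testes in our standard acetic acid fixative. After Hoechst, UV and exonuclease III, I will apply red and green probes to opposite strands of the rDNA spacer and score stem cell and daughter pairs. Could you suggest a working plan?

Change the fixative before anything else. The standard 45% acetic acid/2.2% formaldehyde gives CO-FISH signal in fly testis squashes that have incorporated no BrdU. This is something seen in practice, without a side-by-side measurement, and it means you could score a red or green spot as a parental strand when it shows nothing of the kind. The 13% recipe below gives readable sister-specific signals.

Feed BrdU for 16–18 hours, holding back a few males on unlabeled food. Swell the dissected testes for 5–10 minutes in 0.5% sodium citrate, then fix for 4–5 minutes in 13% acetic acid/4% formaldehyde. Squash, freeze, treat with RNase A and postfix. Nick with Hoechst 33258 and 365 nm light (5400 J/m²), digest with 3 U/μl exonuclease III for 15 minutes at 37°C, and hybridize for 16 hours at 37°C.

The males you held back are your negative control and should show no spots. Process them with the mated and unmated groups, all from one batch of the 13% fixative.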